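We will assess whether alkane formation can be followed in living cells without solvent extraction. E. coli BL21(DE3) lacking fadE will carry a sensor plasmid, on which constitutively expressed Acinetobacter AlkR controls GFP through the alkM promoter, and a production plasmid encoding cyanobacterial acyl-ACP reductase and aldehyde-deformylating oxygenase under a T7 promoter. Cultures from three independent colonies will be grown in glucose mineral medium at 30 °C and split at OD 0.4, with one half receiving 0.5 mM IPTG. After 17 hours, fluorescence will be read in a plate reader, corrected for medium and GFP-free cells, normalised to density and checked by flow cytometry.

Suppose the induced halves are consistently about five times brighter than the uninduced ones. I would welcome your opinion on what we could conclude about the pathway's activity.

The two halves differ in IPTG exposure, expression burden and pathway intermediates as well as in alkane, so each needs weighing. Direct activation by IPTG is implausible. The alkM promoter is controlled by AlkR, and a galactoside bears little resemblance to its hydrocarbon inducers. Barring an overlooked lac or T7 element upstream of GFP, IPTG has no evident route to a fivefold rise.

Burden matters more, because dividing by density does not cancel differences in growth. Strong T7 expression slows division, which can concentrate stable GFP, and it can alter cell size and scattering. However, it also diverts ribosomes from making GFP and AlkR, which works in the opposite direction. These effects could appreciably distort the ratio, but explaining all of it would require substantial reporter leak together with severe growth arrest or cell enlargement. Final densities and cytometry scatter should reveal changes that large.

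The reductase also makes fatty aldehydes, which host enzymes partly convert to alcohols. These products could rival the alkanes in abundance, so cross-reactivity would matter if they activated AlkR comparably well. Alkanes are its established inducers, however, and the expected pentadecane and heptadecene are of suitable length. They remain the likeliest cause of the signal, although a contribution from the other products is not excluded.

The reasonable conclusion is that induction activates the pathway and that the sensor most probably reports alkane formation in living cells. This is a qualitative result. Five times the fluorescence does not mean five times the alkane or flux, since the uninduced T7 system leaks, the sensor can saturate and GFP accumulates over 17 hours. An induced strain with catalytically inactive oxygenase would confirm specificity while retaining IPTG, burden and aldehyde production. A one-off GC-MS calibration across several induction levels would then establish the range over which fluorescence can replace extraction.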